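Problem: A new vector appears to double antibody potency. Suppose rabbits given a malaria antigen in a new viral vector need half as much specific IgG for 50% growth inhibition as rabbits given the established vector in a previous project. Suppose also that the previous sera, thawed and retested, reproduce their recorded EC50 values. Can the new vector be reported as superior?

Separate rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG while receiving the very same vaccine. A doubling across projects therefore doesn't establish a better vector. Reproducing the recorded values suggests stable measurement, but it doesn't make those animals a valid comparator.

Nobody knows the cause of such gaps. Altered quantification of specific IgG doesn't account for them, while colony differences, vaccine lot, growth-assay run variation and chance remain possibilities. The evidence is too meager to set an upper limit, so a bigger apparent gain wouldn't settle the matter either.

To resolve it, take these steps.

1. Randomly allocate one batch of rabbits to the new vector, the established vector on its original regimen, and negative controls.
2. Keep the final-dose-to-bleed interval equal, and assay all samples together with groups spread evenly over plates.
3. Run the thawed sera individually, never pooling their results with the fresh group's.
4. Report the concurrent EC50 ratio, its confidence interval and specific IgG levels.

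Until then, describe the doubling as exploratory.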